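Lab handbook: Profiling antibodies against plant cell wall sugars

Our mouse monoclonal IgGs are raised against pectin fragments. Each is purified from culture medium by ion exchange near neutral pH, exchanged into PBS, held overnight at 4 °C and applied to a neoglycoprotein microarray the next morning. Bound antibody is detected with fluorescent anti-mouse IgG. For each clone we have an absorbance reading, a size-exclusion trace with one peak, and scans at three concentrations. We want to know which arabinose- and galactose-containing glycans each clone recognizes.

A spot lights up when IgG stays attached to a printed glycan–protein conjugate through the washes. Usually this reflects the antibody's own specificity. IgG that has been frozen without a stabilizer or exposed to strong acid can also acquire false, selective-looking binding, even with a normal size-exclusion trace. That is why stocks bound for the freezer receive 0.2 M trehalose or 1% bovine serum albumin (BSA).

These antibodies are purified near neutral pH and spend one night in the refrigerator. They meet neither stress, so use them as they are and analyze the scans in the standard way.

1. Inspect the images and flag dust, scratches and missing spots. Such defects change fluorescence for reasons unrelated to binding.
2. Subtract local background from each spot and average the replicates. This corrects for uneven haze and reduces the effect of printing variation.
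3. Examine the secondary-only well and the unconjugated carrier spots. They show whether the detection reagent or the carrier protein accounts for any signal.
4. Compare the three concentrations. Binding should rise with concentration until it saturates, and the lowest concentration often separates strong ligands from weak ones best.
5. Rank the glycans at a concentration that does not saturate the scanner. Saturated spots conceal real differences in binding.
6. Group the positives by shared structure, and compare them with their closest negative relatives. This shows which residues and linkages the clone needs. Note linker and glycan density as well, since both affect presentation.
7. Confirm the leading assignment by an independent assay, such as inhibition ELISA with soluble oligosaccharide. Binding on a surface does not always match binding in solution.

Report the resulting profile as the specificity of the clone. These samples need no added stabilizer, repurification or comparison with deliberately stressed antibody.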